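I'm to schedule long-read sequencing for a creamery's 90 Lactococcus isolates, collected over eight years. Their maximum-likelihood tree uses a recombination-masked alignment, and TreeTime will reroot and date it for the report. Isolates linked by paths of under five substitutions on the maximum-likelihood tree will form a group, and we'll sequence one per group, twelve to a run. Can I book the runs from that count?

Recombination could inflate the distances, but it's already masked.

What catches my eye is that an uncertain choice gets locked before the fitting begins. Whatever is fitted afterwards has to soak up its error. TreeTime picks its root by root-to-tip regression, which can miss even under a perfect clock, leaving branch durations at odds with their substitutions. That may well happen here, and if our groups were defined by ancestral dates I'd want the root estimated within the dating fit.

But the error can only reach quantities that depend on the root. Our groups depend on the substitutions along the path between two tips, and that path is the same wherever the tree is rooted. So I'll run TreeTime as planned, form the groups from the maximum-likelihood distances, divide their number by twelve, round up and book that many runs.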